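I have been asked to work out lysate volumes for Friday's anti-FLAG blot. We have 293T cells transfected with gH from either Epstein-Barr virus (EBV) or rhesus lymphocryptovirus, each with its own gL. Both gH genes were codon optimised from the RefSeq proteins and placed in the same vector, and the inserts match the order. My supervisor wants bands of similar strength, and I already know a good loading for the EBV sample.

My first instinct is to load the same amount of each, since the proteins are close relatives in matched constructs. But our insert check only shows that the vendor copied the database faithfully, and this rhesus entry has a probable assembly error. Three extra bases near codon 614 keep the protein full length while removing a cysteine and introducing a proline. That version expresses very poorly, so I should expect a much weaker rhesus band. I have no reliable fold change, and extra lysate would only supply more of the wrong protein.

Before choosing volumes, I need the independent long-read sequence from the same strain. I will align its translation with our design and several gH homologues, reading every difference, because percentage identity would hide such a short patch. If we carry the faulty segment, I will rebuild it to match the resequenced gene.

Then I will express old rhesus, corrected rhesus and EBV gH with gL, and blot dilutions starting from equal total protein. Unsaturated signals, normalised to total protein, will set my volumes. Some species difference may remain.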